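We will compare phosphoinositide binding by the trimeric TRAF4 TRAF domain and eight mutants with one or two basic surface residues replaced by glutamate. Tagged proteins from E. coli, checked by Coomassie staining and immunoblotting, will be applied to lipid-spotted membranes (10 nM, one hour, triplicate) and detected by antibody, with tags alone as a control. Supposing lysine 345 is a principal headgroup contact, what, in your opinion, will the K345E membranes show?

The first consideration is whether the overlay could hide a loss of affinity. A typical spot carries roughly 100 pmol of lipid, while 5 mL of 10 nM protein contains 50 pmol, of which only a small fraction needs to bind for detection. Locally dense lipid allows a trimer to engage several headgroups, so avidity might keep a weakened mutant attached. However, 10 nM is far below the roughly micromolar dissociation constants usual for single headgroup sites, and retention through washing probably depends on that multivalency.

Against this stands the size of the mutation. Replacing lysine with glutamate removes a salt bridge and places a negative charge beside the phosphates, changing the charge by two units per subunit and six per trimer. A rough penalty of 1 to 2 kcal/mol would weaken each site about fivefold to thirtyfold, and the effect compounds when two or three sites engage. Wild-type binding would have to be extremely tight, or the exposure saturated, to conceal that. Faster dissociation during washing should sharpen the difference.

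Misfolding or trimer disruption could also remove the signal, and Coomassie staining and immunoblotting would not reveal either. Yet most of the protein would have to be affected to mimic a near-complete loss. An exposed lysine usually contributes little to folding, perhaps 1 kcal/mol or less against several for the domain, and a residue available to contact lipid is unlikely to be essential to the trimer interface. Other glutamate mutants that retain binding would support specificity, and gel filtration could confirm assembly.

The K345E membranes should therefore show strongly reduced or undetectable signal across the phosphoinositides bound by wild type, approaching the tag-only background at matched exposure. Loss of the headgroup contact in an otherwise intact trimer is the likeliest explanation.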